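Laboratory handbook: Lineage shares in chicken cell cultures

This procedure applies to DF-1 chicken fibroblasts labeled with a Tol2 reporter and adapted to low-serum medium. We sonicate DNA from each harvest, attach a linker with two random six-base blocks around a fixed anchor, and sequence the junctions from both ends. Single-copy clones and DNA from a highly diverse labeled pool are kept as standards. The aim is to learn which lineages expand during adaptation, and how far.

1. Check the anchor and save the random blocks before trimming, because they identify the original molecule.
2. Align with BWA-MEM and apply no whole-read identity cutoff. This step matters most. Where our cells differ from the chicken reference, a 95% filter can reject nearly all of a site's reads, hiding even the largest lineage.
3. Require three exact genomic bases at the junction, 60 aligned bases, and high mapping quality in repeats. These test placement while tolerating differences elsewhere.
4. List ambiguous hits separately, since clustering them creates false sites. Merge the remaining positions within about seven bases to absorb small alignment shifts.
5. Divide each site's distinct tags by the total across sites. Shear lengths serve well below about 10%, but dominant clones exhaust them, and statistical correction does not fully compensate. Raw reads provide a useful cross-check.
6. Run each standard clone alone, and dilute one into pool DNA across 0–100%, including 50% and 75%. Evidence for these failures rests on one cell line, so local testing matters.
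7. Choose settings by mean squared error, inspect every clone for dropout, and keep the settings fixed so that harvests remain comparable.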